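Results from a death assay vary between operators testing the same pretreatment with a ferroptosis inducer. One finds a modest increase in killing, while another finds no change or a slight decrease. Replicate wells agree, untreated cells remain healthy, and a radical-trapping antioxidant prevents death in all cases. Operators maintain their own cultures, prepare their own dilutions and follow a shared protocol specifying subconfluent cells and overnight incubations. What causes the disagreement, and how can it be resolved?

My best bet is cell density at treatment. Crowded cells resist ferroptosis, and "subconfluent" could mean 40% to one operator and 80% to another. If the pretreatment also affects growth, a modest effect can vanish or reverse. Next comes timing, since "overnight" can span 12 to 20 hours, followed by differences in dilutions, serum lot or passage. Agreement between wells shows only consistency within a run, and antioxidant rescue supports ferroptosis without showing equal sensitivity.

To separate these, have both operators test both cultures with both sets of dilutions on one day, using identical medium and timing. See whether the result follows the culture, the dilutions or the person. If the disagreement disappears, suspect timing or medium.

Then specify cells per well, time since passage and feeding, and incubations in hours. Use one mycoplasma-free cell bank, one serum lot and shared single-use drug aliquots, and photograph wells at dosing. Replace the single inducer dose with an eight-point curve, with and without pretreatment, because small potency differences greatly change killing on a steep curve.

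If results still differ, deliberately test three densities at early and late endpoints in three independent runs. The pretreatment may really act differently across conditions, while a shift no larger than the variation between runs should be reported as no reliable effect. If you are pairing a glucocorticoid with a cystine uptake blocker such as erastin, run a time course before fixing the endpoint, since in some cells the steroid can increase killing early and reduce it hours later.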